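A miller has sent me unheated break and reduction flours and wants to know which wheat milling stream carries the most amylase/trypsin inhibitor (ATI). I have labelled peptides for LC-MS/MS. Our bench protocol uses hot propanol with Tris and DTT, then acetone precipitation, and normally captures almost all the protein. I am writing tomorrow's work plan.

I will extract with 50 mM ammonium bicarbonate, pH 7.8, treating 50 mg flour twice with 0.5 mL for 30 minutes at room temperature, then pooling and drying for digestion. Our harsher protocol would probably give less total ATI. Its impressive yield mostly reflects gluten, while 0.19, 0.53 and the amylase/subtilisin inhibitor WASI come through poorly and CM types show no offsetting gain. Labelled peptides cannot correct that. Since other laboratories report mixed outcomes, I will prepare two contrasting streams both ways in replicate and compare each ATI before ranking them.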